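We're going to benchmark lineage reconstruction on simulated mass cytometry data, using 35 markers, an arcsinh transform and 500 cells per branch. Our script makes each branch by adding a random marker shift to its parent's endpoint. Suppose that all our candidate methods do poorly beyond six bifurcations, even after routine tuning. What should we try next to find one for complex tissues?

Your script specifies ancestry, but leaves position to chance. Data built that way can put unrelated parts side by side, with more opportunities as parts are added, and an algorithm that connects them is penalized for following the evidence.

Your random shifts might bring distant branches together in marker space, making adequate methods look poor. Splatter's RNA paths develop such short-circuits increasingly with branching, hurting some methods much more than others. For your script, this is only a suspicion.

Test the trees next. At each level, find the fraction of nearest-neighbour edges joining branches without a shared branchpoint, in transformed marker space and each embedding. The measure is unvalidated, but should rise everywhere if the script is responsible. If so, compare methods on well-separated trees only, then repeat with a differently constructed simulator, checked likewise. If branches stay apart, this artefact doesn't explain the decline.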